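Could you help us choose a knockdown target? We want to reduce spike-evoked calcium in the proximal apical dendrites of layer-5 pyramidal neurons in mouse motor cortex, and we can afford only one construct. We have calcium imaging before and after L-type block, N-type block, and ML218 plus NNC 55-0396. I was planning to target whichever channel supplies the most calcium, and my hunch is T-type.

Most people would rank the drugs by 1 − drug/control and pick the winner. That could waste your construct, because the drugs can change the spike that opens the channels.

Your T-type combination can remove about a third of the calcium while also lowering the dendritic spike. If that lowering is off-target, a knockdown won't reproduce it. N-type channels admit calcium, yet blocking them can raise the total by about a quarter, because they activate the BK potassium channels that keep the spike brief. Support for this pattern is thin and varies between labs, so confirm it in motor cortex before ordering.

1. Start with the decisive measurement, which is voltage at your imaging site under each drug, delivered as before. Separate cells are fine. Fill with JPW1114 for 30 minutes, repatch without dye and image at 20 kHz. Correct for bleaching and average about four trials.

2. Check spike height in 8–10 cells. Then align the peaks and compare drug-minus-control differences with prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms after the peak. Broadening in the earliest interval points to BK coupling. Expect any L-type effect later.

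3. Collect matching calcium traces with 2 mM Cal-520FF at about 20 kHz. Differentiate a product-of-sigmoids fit to ΔF/F to see whether broadening precedes the current's peak.

4. For early broadening or extra calcium, give 1 μM iberiotoxin first and then the blocker. Work out 1 − (combined signal)/(iberiotoxin signal). A sign opposite to that from the blocker alone supports coupling, but the value refers to a broadened spike.

5. For a smaller spike, record that both signals fell, treat the share as unknown and repeat with a chemically unrelated compound.

6. Rank only channels whose block is selective and leaves the local spike unchanged. Hold off on T-type until it passes, and remember that an N-type knockdown might increase calcium.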